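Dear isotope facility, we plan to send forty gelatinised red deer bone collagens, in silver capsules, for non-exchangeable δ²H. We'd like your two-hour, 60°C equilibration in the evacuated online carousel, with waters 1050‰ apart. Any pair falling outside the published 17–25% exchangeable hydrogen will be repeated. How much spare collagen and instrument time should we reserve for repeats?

Your repeat budget depends on a pass mark established with another procedure. Such numbers build in the conditions that produced them, and can fail when the same material is handled differently. Microbiologists find that an oxidant dose which merely delays bacteria in broth can prevent all growth on agar, probably because a liquid culture clears it collectively.

Your window comes mostly from offline equilibration, where moisture picked up afterwards may count as exchangeable hydrogen. It is probably too high here, so you could reject every sound pair, and then every repeat.

Under the conditions you request, expect about 6%, roughly 5–10%, with aliquots typically 60–65‰ apart. Other laboratories' findings vary, so let us check a few pairs before fixing the schedule. We'll calculate each sample's own fraction and judge runs by their standards, aiming for about 2.5‰ precision. Reserve one spare pair of 0.3–0.4 mg aliquots per bone, and book repeats for failed standards, or for fractions near zero or well above 11%.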